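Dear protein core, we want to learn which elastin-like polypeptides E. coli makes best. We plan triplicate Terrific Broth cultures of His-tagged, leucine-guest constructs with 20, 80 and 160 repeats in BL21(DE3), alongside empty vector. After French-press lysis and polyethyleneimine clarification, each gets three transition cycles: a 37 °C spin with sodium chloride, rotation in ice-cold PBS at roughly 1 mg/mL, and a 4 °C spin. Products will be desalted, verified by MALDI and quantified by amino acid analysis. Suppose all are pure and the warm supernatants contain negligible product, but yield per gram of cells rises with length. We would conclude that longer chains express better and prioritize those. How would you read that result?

Yield after transition cycling reflects both how much the cells made and how much survived purification, so I would look for losses that could vary with length. The obvious one is that the 20-mer fails to aggregate at 37 °C, but your empty warm supernatants rule that out. MALDI and amino acid analysis likewise make truncation and unequal dye response unlikely explanations. Longer chains weigh more per molecule, but mass is a fair measure if you want material.

The unexamined fractions are the lysis debris, the polyethyleneimine pellet and the cold pellets. Leucine is a very hydrophobic guest, so these polymers can have transition temperatures near or below ordinary handling temperatures. Product may already be aggregated in the cells and leave with the debris, or collect in the warm spin and then fail to redissolve in cold PBS. Either route gives a pure final product and an empty warm supernatant, and resolubilization losses compound over three cycles.

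Longer chains normally transition at lower temperatures, so you might expect them to suffer most, which would make your trend conservative. That argument has some force, but redissolving a salted, compacted pellet also depends on kinetics. Short hydrophobic chains may form persistent assemblies (some labs find this and others do not), and the His tag makes up more of their sequence. I would not assume that recovery follows transition temperature.

I would read the result as higher recoverable yield for longer chains under this protocol, with a real risk that the expression ranking differs. Before prioritizing on expression, make one addition: solubilize equal amounts of whole cells, plus the discarded pellets, in strong urea and quantify product by anti-His blot against each purified construct as its own standard. If the whole-cell amounts also rise with length, your conclusion holds. I am confident the present design cannot separate expression from recovery, but unsure whether the ranking will change.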